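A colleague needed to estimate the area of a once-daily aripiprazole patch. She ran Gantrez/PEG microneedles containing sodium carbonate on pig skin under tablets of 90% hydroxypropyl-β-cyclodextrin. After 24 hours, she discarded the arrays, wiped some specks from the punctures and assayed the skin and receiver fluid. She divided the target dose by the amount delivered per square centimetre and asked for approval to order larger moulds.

The order should wait, because those specks could be needle tips. Cyclodextrin-rich tablets can cause even initially strong Gantrez/PEG needles to fragment in skin, and her calculation assumes a usable patch. Since this behaviour is only thinly documented, she should repeat the full wear period with matched glucose controls, comparing needles and unwiped punctures under a microscope. If breakage accompanies cyclodextrin alone, she should move to PVA/PVP crosslinked with citric acid. Once that withdraws whole under her tablet, she can calculate the area from its own permeation data.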